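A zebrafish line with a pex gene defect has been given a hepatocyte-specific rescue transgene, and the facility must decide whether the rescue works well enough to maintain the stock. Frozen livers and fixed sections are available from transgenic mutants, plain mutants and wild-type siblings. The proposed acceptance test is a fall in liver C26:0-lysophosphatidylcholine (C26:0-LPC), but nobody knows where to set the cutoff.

Judge the stock by hepatic total C26:0, transgene expression and histology, and require no fall in C26:0-LPC. A corrected liver can clear most excess C26:0 while this minor species, which has separate routes of supply and removal, stays at mutant levels for months. An LPC cutoff could therefore discard a working line. Split each homogenate, hydrolyze one portion for total fatty acids, and measure intact LPC in the other. Suspect failed rescue if the other readouts also remain abnormal. This expectation comes from mice, so verify it against both sibling groups.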